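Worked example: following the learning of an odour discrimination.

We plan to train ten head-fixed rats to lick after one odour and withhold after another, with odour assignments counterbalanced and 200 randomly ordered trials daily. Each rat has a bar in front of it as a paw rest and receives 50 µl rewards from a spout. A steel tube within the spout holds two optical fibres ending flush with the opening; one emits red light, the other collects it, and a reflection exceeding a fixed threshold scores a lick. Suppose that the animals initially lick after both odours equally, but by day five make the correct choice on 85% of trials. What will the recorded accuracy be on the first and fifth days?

The sensor detects reflection, so it cannot tell a tongue from a paw. It could therefore score a false lick, or miss a real one that returns too little light. How often would either change the outcome of a trial?

The fibres end at the opening, exactly where the tongue must go to collect water. Rats lick in bouts at roughly six or seven licks per second, so missing a response generally means missing several contacts in succession. A paw would have to leave its rest and cover that small opening during the response window, on a trial when the rat was withholding. Touching the side of the spout would do nothing. Both errors should be uncommon.

We can also estimate their effect. Let m be the fraction of licking trials missed and f the fraction of withholding trials falsely scored. With the two odours equally frequent, and the same error rates for both, true accuracy A is recorded as:

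Recorded accuracy = 50% + (A − 50%) × (1 − m − f).

On day one, A is 50%, so the errors cancel. On day five, illustrative error rates of 2% each would give 50% + 35% × 0.96, or about 84%. That shift is smaller than the sampling error of roughly 2.5 percentage points in one rat's 200 trials.

The recorded accuracy will be about 50% on the first day and close to 85% on the fifth, faithfully following the learning.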